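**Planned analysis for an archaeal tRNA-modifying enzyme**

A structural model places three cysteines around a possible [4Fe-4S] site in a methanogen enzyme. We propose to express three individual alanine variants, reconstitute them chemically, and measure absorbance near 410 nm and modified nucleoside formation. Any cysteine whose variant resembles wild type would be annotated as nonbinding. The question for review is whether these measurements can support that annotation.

A reconstituted sample's spectrum reflects what the protein carries after incubation with excess iron and a sulfur source, which can differ sharply from what it carried off the column. In Thermotoga maritima LarE, losing one of three ligands roughly halves cluster absorbance after aerobic purification. After reconstitution, absorbance is close to wild type and some two-thirds of the coupled-assay signal remains. Our enzyme may behave differently, but that risk means resemblance to wild type cannot establish a nonbinding residue.

We will therefore add an immediate A410/A280 comparison at 100 μM, using identically purified proteins with equal air exposure. Spectra will be repeated after parallel reconstitution and desalting. Activity will be measured anoxically against a wild-type dilution series and a reaction without enzyme.

A reconstituted single variant with no peak and only background activity will qualify as a negative control, provided the accompanying wild type has its cluster and works. If single variants stay active, we will construct all pairwise doubles and the triple. The triple will become the candidate control, with its folding and reconstituted absorbance checked. We will annotate the residues only after examining that series for progressive loss.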